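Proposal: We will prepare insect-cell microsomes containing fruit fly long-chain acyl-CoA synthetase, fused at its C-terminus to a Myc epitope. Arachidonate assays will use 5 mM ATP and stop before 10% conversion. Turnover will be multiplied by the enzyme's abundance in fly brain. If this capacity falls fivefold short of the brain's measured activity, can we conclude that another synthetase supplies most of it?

Review: Substrate depletion is the customary objection to a low rate, but stopping at 10% conversion answers it. More serious is that a property of a labelled molecule is being assigned to its unlabelled counterpart. Attachments bring bulk and charge, and can make or break contacts. Probes for finding a drug's RNA targets illustrate this: a preinstalled capture tag can drag down enough irrelevant RNA to bury the answer, probably through weak binding of its own.

Here the risk is a lost contact. The epitope sits on the domain that swings shut during catalysis, and any slowing would be multiplied into the brain estimate. You could end up hunting a second enzyme to fill a gap made by the construct.

In human ACSL6, a short C-terminal tag can reduce activity per enzyme to about a tenth of that with an N-terminal tag, probably by hindering this movement. Not every laboratory sees such a loss, and for the fly it is only a suspicion, so please test it. Tag the N-terminus, stop translation at the native end, and assay this version beside the Myc fusion and untagged enzyme, each expressed separately. Quantify all with one antibody against the synthetase, and subtract empty-vector rates. Invoke another enzyme only if the shortfall persists with untagged turnover.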